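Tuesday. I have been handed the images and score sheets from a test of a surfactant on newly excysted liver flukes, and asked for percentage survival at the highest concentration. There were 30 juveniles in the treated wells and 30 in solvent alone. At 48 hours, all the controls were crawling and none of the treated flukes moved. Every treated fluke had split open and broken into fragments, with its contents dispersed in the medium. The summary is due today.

Is there any reason to doubt the obvious count? Stillness misleads when a fluke is intact and might merely be paralysed, and in that case I would need a viability stain before giving survival. These juveniles have all disintegrated, which establishes death independently of movement. There is no intact animal left whose status a dye could clarify, and the controls stayed healthy.

I will calculate it as usual: 100 × 0 / 30 gives 0% survival at 48 hours, against 100% in solvent. I will report the surfactant as lethal at this concentration and attach an image.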